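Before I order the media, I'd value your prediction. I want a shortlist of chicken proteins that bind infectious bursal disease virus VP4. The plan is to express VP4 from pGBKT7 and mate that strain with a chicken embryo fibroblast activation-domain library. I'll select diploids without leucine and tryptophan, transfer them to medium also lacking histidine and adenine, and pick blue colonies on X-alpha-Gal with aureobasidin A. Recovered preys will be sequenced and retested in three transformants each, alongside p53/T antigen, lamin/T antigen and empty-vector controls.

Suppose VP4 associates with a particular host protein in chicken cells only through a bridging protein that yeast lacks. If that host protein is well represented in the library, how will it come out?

Two-hybrid screening was developed with soluble proteins that fold in yeast, reach the nucleus and bind each other without help from their native cell. VP4, a viral protease with no membrane anchor, is a reasonable bait. Your hypothetical pair, however, lacks that independent binding. Without the bridge, the prey cannot bring the activation domain to the promoters, and abundant library representation only supplies more diploids with the same missing link.

Could VP4 switch on the reporters by itself and carry this prey through? It would have to be strong enough to satisfy histidine, adenine and aureobasidin selection and turn colonies blue. Nothing here suggests that it is, and you would see growth with almost any prey. Your empty-vector controls would expose it, provided they include VP4 with the empty activation-domain vector, so it should not put this protein on the shortlist.

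I expect the protein to come out negative. Diploids carrying it will grow without leucine and tryptophan but fail the reporter selection, so it will be missing from your list even though p53/T antigen works. Go ahead and order the media, treating the result as a shortlist of likely direct binders. Finding bridged partners would take co-immunoprecipitation from chicken cells.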